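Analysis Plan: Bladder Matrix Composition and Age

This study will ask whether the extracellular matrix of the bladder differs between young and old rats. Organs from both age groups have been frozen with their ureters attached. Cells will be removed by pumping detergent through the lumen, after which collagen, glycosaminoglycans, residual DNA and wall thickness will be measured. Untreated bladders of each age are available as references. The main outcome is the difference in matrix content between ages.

Every processed bladder will have its apex excised so that fluid entering the ureters drains unopposed. Urethral outflow will not be used, because filling thins the wall, removes at least half or so of the matrix components of interest, and leaves up to about threefold more DNA. Such damage could hide or mimic an age effect.

Both groups will receive, at 3 ml/min, 6 hours of 1% Triton X-100, 1 hour of deionized water, 2 hours of 1% SDS and 24 hours of deionized water. Swelling or pooling will be logged and corrected immediately by clearing or enlarging the outlet. Age differences will be reported with and without the affected organs.

Contents will be expressed per dry mass, calculated as wet content / (1 − measured water fraction). Thin specimens with DAPI-positive material will prompt a drainage review before any change in detergent exposure.

Whether this procedure preserves matrix equally at both ages is unknown. A pilot will therefore compare each group with its own untreated references before the main analysis.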